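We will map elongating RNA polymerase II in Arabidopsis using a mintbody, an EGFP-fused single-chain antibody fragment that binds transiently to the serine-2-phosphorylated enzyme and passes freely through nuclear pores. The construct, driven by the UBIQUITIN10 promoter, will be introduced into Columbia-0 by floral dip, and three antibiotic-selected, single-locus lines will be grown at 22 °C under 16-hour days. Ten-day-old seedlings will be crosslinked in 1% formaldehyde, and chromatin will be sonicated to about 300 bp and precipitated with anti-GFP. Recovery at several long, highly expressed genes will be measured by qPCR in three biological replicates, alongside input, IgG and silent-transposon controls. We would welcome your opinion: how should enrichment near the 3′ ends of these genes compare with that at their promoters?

Enrichment should be clearly higher near the 3′ ends than at the promoters. Expect low promoter recovery, increasing signal through the gene body and a maximum around or just beyond the polyadenylation site. The IgG and silent-transposon controls should remain near background. The exact fold difference will depend on the gene and primer positions.

This pattern follows from the transcription cycle. Polymerase at initiation carries mainly serine-5 phosphorylation on its C-terminal domain. Serine-2 phosphorylation accumulates during elongation and is high where the enzyme slows for cleavage and polyadenylation. A probe for that mark should follow the same distribution. With fragments of about 300 bp, the two ends of genes several kilobases long will be well resolved.

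The feature that most invites a question is the mintbody's transient binding, since a rapidly exchanging probe might seem unlikely to survive immunoprecipitation. However, although individual molecules come and go, a population is bound at any moment, and formaldehyde can capture part of it covalently. Each polymerase also carries dozens of heptad repeats, providing many potential binding sites. Inefficient capture would reduce recovery at both ends of a gene, and free probe would contribute mostly diffuse background. These effects could soften the contrast, but reversing it would require preferential trapping at promoters, where there is little epitope. Choosing highly expressed genes should keep the specific signal comfortably measurable.

The design is suitable for the comparison. Input normalisation accounts for differences in fragment representation, the negative controls establish the background, and three independent lines guard against insertion-specific effects. Report percent input for each amplicon and the 3′-to-promoter ratio for each gene, showing the lines separately. That ratio should be consistently above one.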